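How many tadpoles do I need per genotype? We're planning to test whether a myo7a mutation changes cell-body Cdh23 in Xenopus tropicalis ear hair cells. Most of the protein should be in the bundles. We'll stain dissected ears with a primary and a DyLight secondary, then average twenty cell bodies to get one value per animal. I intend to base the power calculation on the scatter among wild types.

People will warn you about treating cells as independent replicates, but one value per animal takes care of that.

Your calculation also assumes that the minor pool of an unevenly distributed protein yields a measurable signal. If it sits beneath what the assay can detect, the numbers describe background, and adding samples just estimates background more precisely.

Your wild-type scatter could then look pleasingly tight, and an apparently well-powered experiment would find no effect even if mutant cell bodies had lost nearly all their Cdh23. Bright bundles would give you no warning.

In zebrafish ears, a conjugated secondary can label bundles while missing the wild-type cell-body pool, which takes amplification to see. Frogs may differ, so test before choosing a number. Stain some wild types your way, and others with biotinylated secondary (1:250, overnight at 4°C), avidin-biotin-peroxidase (25 minutes) and fluorescent tyramide (1:50, starting at 20 minutes). Look for cytoplasmic signal that exceeds no-primary controls and falls in Cdh23-deficient animals. Estimate your scatter with the simpler method that passes. If only tyramide does, plan around a brighter-or-dimmer comparison of identically developed ears, because its intensity won't convert to fold changes in protein.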